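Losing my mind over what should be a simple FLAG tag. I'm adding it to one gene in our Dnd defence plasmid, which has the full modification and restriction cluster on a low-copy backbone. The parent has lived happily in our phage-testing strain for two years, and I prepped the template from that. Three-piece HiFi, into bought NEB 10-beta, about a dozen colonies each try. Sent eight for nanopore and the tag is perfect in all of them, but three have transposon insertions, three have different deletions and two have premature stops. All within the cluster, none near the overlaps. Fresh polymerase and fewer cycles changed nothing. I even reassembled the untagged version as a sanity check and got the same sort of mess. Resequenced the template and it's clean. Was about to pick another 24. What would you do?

I'd skip the next 24 and transform the assembly directly into a plasmid-free stock of your testing strain, which you know can maintain the cluster. Your plasmid is most likely harming 10-beta, so only cells receiving a broken cluster survive. Assorted knockouts, even in the untagged rebuild, fit that selection, and PCR doesn't insert transposons. Switching may not be enough with Dnd, though. A fresh host's chromosome has no phosphorothioate modification, so the restriction genes could act before modification catches up.

1. Alongside the assembly, transform the intact parent and equimolar empty vector into both strains. If only 10-beta struggles, leave it out from now on. Few colonies or broken clusters in both point to an establishment problem. If the parent goes in happily but the assembly doesn't, suspect low competence or the unmodified PCR-built plasmid being attacked itself, by Dnd or by EcoKI if your testing strain has it.
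2. Recover for 90 minutes and plate at 30°C. Pick small colonies as well as large ones, sequence four to six whole plasmids, and keep verified stocks in the testing strain.
3. If establishment is the problem, make a premodified host. Put the modification genes, normally dndBCDE plus dndA if your cluster has it, on a compatible plasmid with a different marker and no dndFGH. Establish that in the testing strain, make competent cells and transform your assembly, checking clones for recombination with the helper. A temperature-sensitive helper is handy for curing later, provided its origin differs from your backbone's.
4. If that fails, put the restriction genes under a tight inducible promoter, such as pBAD with 0.2% glucose, and induce only once modification is established. This changes expression, so build an untagged match.

Curing the parent won't leave a protected host, because the modification dilutes out with growth. Resequence from the final strain and compare phage protection with the parent before trusting any blots, particularly if the tag is on a modification protein, where impaired function could itself cause self-restriction.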